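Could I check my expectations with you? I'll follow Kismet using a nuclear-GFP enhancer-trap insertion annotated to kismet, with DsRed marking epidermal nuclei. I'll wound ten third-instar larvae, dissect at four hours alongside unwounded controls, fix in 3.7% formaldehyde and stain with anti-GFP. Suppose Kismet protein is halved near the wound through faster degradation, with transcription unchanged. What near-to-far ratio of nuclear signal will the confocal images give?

I'd expect a ratio of about 1, even with Kismet protein halved. An enhancer trap makes its own nuclear GFP under the control of nearby regulatory elements, so it reports transcriptional activity. The GFP isn't joined to Kismet, and faster degradation of Kismet won't take it along. With transcription unchanged, nuclei near and far should stain alike, as in your unwounded controls.

Could the insertion be reporting something other than the annotated gene? It might respond to a neighbour's enhancers, but that would only shift the ratio if those were wound-responsive, and you've no particular reason to suspect that. GFP is also stable enough that four hours would reveal little of any transcriptional drop. Even a perfectly annotated enhancer trap would miss the change you're proposing.

To see it, I'd use an anti-Kismet antibody or a verified protein trap, with GFP fused in frame to endogenous Kismet. Keep DsRed for outlining the nuclei and subtract background. That should give you roughly 0.5, with the enhancer trap serving as a flat comparison.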